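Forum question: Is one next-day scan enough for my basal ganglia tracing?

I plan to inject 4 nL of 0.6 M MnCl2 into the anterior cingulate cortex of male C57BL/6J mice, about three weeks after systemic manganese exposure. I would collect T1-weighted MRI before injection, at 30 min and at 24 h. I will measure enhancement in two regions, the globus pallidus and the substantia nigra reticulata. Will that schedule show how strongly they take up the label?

Best answer: Yes. A lone delayed scan at 24 h is a problem when a target fades before then, as the thalamic reticular nucleus and locus coeruleus do after this injection. Those regions, or any whose timing is unknown, call for an extra scan at 6 h.

You are measuring only the globus pallidus and substantia nigra reticulata. With your mice, site and dose, both give more signal at 24 h than at 6 h. Align and intensity-normalize the images, divide each region's 24 h mean by its 30 min mean, and keep the schedule you proposed.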